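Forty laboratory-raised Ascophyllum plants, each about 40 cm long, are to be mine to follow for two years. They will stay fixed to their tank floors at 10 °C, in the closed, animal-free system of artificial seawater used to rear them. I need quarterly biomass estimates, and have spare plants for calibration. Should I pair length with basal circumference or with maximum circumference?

Girth counts anything within the bundle, and a reading with a hidden extra source overstates its target. I'm reminded of the lipid probe that, for no known reason, glows on yeast vesicles lacking its lipid. On a shore, the extra would be mussels, which swell the canopy and bind shoots so that they break on separation. That justifies the noisier basal measurement.

It requires mussels to arrive, however, and my tanks have neither adults nor incoming larvae. There will be no shells or byssus in these bundles.

Maximum circumference is the better choice. I'll gather the shoots, tape the widest point, and calibrate length times circumference squared against the weighed spares.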